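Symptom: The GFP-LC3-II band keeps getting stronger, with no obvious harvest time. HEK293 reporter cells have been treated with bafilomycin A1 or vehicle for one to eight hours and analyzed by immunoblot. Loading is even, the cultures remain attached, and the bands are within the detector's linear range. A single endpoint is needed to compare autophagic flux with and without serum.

Lipidated LC3 can come from membranes other than autophagosomes, and a blot pools every source. Waiting for a plateau therefore risks measuring drug side effects.

Remedy: Repeat the series in both media, including the same reporter in a verified autophagy-null line that retains lipidation, such as a FIP200 knockout. Calculate loading-normalized intensity with drug minus that with vehicle. Harvest after lysosomes are impaired and the wild-type difference is reliably positive, but before the null's difference departs from zero. Accept submaximal inhibition, and retest that exact endpoint. Without such an interval, change dose or inhibitor.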